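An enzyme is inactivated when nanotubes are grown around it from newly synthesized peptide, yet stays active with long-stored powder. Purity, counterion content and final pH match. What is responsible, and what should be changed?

My best bet is unassembled peptide, which can inhibit an enzyme that tolerates finished tubes. Powder can partly assemble in storage, leaving less monomer without changing its chemistry. Aging is unreliable, so I'd do this:

1. Assemble without enzyme, allowing about three days at room temperature. Pellet the tubes (about 400,000 g, one hour, 4 °C), remove the monomer-containing supernatant and resuspend in fresh buffer. Add enzyme overnight at 4 °C, accepting that it will bind mostly to the outside.
2. Confirm the cause, since sensitivity depends on the enzyme and peptide. Assay enzyme alone, with freshly dissolved peptide and with washed tubes. Expect inhibition only from fresh peptide, and more tubes by TEM in the old powder just after dissolving.
3. Rule out volatile residues, which routine purity measurements can miss: cleavage scavengers, especially thiols, and solvents such as ether, acetonitrile or DMF. Dry the fresh peptide under high vacuum for a day or two, or lyophilize it from water two or three times. This may also promote assembly, so check by proton NMR or headspace GC-MS. If contamination persists, repurify and check for trace metals.

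Match peptide concentrations by absorbance or amino acid analysis, because stored powder can take up water and deliver less peptide per milligram. If you need the enzyme inside the tubes, try seeding the fresh material with about 5% sonicated old tubes to shorten its exposure to monomer.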